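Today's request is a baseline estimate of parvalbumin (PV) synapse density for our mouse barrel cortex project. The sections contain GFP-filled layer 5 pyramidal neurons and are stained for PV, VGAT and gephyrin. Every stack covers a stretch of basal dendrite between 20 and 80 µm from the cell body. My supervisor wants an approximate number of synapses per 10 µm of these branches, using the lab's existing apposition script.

Would requiring gephyrin distort this answer? It causes trouble when somata are counted or compared with dendrites, because somatic PV synapses lack detectable gephyrin much more often. These stacks contain only dendrites, so that imbalance never enters. I expect to miss about a tenth, which is acceptable for an approximate density.

I will run the script as usual, counting boutons positive for PV and VGAT that face gephyrin on the filled branch in 3D. Then I will normalize by branch length and mention the modest undercount.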